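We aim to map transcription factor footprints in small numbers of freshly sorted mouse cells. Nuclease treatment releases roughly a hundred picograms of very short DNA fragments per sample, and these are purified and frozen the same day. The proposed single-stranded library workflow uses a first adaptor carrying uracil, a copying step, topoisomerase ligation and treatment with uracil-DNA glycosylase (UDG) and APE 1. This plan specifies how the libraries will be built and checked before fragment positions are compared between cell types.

We considered whether the enzyme treatment could remove information from the inserts. It can do so in ancient or otherwise deaminated DNA, where UDG acts on sample uracils before the copied strand has been completed. The 3′ C-to-T signal may then disappear with no warning from routine quality measures. Such material calls for an adaptor with an abasic dSpacer in place of uracil, and no digestion.

DNA taken promptly from fresh cells has negligible uracil, so that concern does not apply. We will keep the proposed workflow. Size selection would discard short footprints together with adaptor dimers, and dSpacer would give weaker dimer control at very low input with nothing gained in return.

1. We will obtain a short first adaptor with a 5′ phosphate and a uracil close to that end. It will be HPLC-purified, since unphosphorylated contaminants probably promote dimers.
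2. Fragments will be denatured, ligated to this adaptor and copied with Taq, which tolerates uracil.
3. The second adaptor will be joined by topoisomerase, and the products will be purified.
4. Each 50 µL PCR mix will receive 1 µL each of UDG and APE 1, followed by 15 minutes at 37°C.
5. Reactions will spend five minutes at 72°C for nick fill-in before the first denaturation, and will then be amplified with a uracil-tolerant polymerase.
6. A no-DNA control and serial dilutions of one sample will establish whether dimers appear within our input range.
7. Shallow sequencing will be used to check dimer content, insert length and mapping rate before we commit to full depth.

No terminal C-to-T rise is expected in this material, so flat damage profiles will require no follow-up. Libraries that pass will proceed to ordinary alignment, duplicate removal and footprint comparison.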